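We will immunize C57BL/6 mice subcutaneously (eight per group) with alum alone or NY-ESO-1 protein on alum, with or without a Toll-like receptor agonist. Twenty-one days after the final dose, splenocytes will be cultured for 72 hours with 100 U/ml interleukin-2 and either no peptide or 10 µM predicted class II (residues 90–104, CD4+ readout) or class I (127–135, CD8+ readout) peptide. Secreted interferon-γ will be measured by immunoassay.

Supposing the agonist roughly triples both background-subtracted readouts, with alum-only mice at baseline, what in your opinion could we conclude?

The interferon-γ in a supernatant carries no record of which cell made it, so it helps to trace the route. Injected protein readily enters class II presentation, while CD8+ priming needs cross-presentation, which alum supports weakly and Toll-like receptor agonists can improve. A rise in both readouts is therefore plausible.

In culture, either peptide could reach the other subset. The nine-residue peptide can load directly onto class I but lacks the flanking residues that usually stabilize class II binding, so a substantial CD4+ contribution is unlikely. The fifteen-residue peptide could be trimmed to a class I ligand over 72 hours. To overturn your reading, though, it would need to contain an epitope that primed CD8+ cells strongly enough to supply most of the increase. After protein on alum, CD4+ cells are the likelier source.

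Next, interleukin-2 can drive interferon-γ from NK and other bystander cells. The no-peptide subtraction removes their independent output, and acute effects of the agonist should have largely faded by 21 days. Bystanders may amplify a peptide response, but that still requires specific recognition first. The baseline alum-only result also argues against nonspecific peptide stimulation or priming in the well.

Finally, some cytokine is consumed or degraded before you sample it, while responding cells multiply. Losses are unlikely to differ enough between groups to create a threefold gap, but the final concentration combines starting cell number, expansion and output per cell.

I would conclude that the agonist enhances NY-ESO-1-specific interferon-γ recall responses about threefold over protein on alum, three weeks after dosing, most likely in both Th1-type CD4+ and CD8+ cells. That does not establish three times as many T cells, killing or tumour protection. Intracellular staining or subset depletion would make the cell assignment direct, but the adjuvant conclusion stands without it.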